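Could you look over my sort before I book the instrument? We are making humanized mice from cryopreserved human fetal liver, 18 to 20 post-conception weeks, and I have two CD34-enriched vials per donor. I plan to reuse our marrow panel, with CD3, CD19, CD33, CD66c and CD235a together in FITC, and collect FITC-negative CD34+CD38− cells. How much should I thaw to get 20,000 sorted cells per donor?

Most people would scale up from their marrow yields, expecting FITC to remove a few committed cells. At this age, however, CD66c and CD33 are both widespread on liver CD34+ cells, possibly labeling most of them. Your sort could send stem cells to waste.

Take both antibodies out of FITC and give each its own channel in a pilot. Add a viability dye, CD34, CD38, CD45RA, CD90 and CD49f. Block Fc receptors and draw thresholds from fluorescence-minus-one controls on the fetal cells, since their main peak may be positive.

For each donor, gate CD34+CD38−CD45RA−CD90+CD49f+ cells and calculate the fraction that each lineage antibody would exclude. Restore CD66c or CD33 to the dump only if that loss is negligible.

Then divide 20,000 by the product of final gate frequency among CD34+ cells, viability, CD34 purity and recovery. That is the number to thaw.

The evidence for this pattern is qualitative and does not show that CD66c-positive cells engraft. To find out, transplant the positive and negative fractions separately.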